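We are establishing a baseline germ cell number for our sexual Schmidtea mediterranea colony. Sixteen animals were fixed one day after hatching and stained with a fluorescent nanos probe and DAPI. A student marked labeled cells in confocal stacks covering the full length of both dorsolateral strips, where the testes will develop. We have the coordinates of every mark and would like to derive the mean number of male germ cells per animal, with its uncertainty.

All the marked cells lie in the dorsolateral strips, and that location means the nanos counts can be used directly.

To see why, consider what produces a count. The probe labels any cell containing the transcript, so the number seen in a region is N = G + S, where G is the number of germ cells and S is the number of other cells expressing nanos. Writing the germ cell share as f gives G = fN.

The term S matters on the ventral side of a hatchling's head, where ovaries arise. There, some 60% of nanos cells lack piwi-1 and are probably somatic. N is then about 2.5 times G, and one must count cells positive for both nanos and piwi-1. In the dorsolateral region at one day old, essentially every nanos cell also expresses piwi-1. For your data, S is therefore about zero, f is 1.0, and G = N.

The remainder is ordinary counting and averaging.

1. A cell can appear in several consecutive sections or in overlapping stacks. Merge marks belonging to the same DAPI nucleus so that each cell contributes once.
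2. Both strips were imaged in full, so no scaling for unsampled tissue is needed. For animal i, add the left and right counts to obtain Nᵢ.
3. Calculate the colony mean as m = ΣNᵢ / 16.
4. The animal is the unit of replication, so calculate the standard deviation as s = √[Σ(Nᵢ − m)² / 15].
5. The standard error is s / √16, or s / 4. If the counts are reasonably symmetric, the 95% confidence interval is m ± 2.13 × s / 4, using the t distribution with 15 degrees of freedom.

Report the result as dorsolateral nanos-positive male germ cells per one-day-old animal. The existing stain is sufficient, and no correction is needed.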